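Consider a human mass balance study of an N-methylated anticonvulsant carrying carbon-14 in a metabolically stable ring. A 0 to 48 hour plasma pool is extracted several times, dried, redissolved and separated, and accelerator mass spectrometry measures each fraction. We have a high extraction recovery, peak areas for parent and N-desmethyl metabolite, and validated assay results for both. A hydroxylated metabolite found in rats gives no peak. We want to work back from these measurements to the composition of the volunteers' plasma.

Let H and D be the true molar AUCs of the hydroxylated and N-desmethyl metabolites. Suppose preparation converts a fraction f of the first into the second, as when an N-hydroxymethyl compound loses formaldehyde. With a common recovery r, the measurements are:

H′ = r(1 − f)H

D′ = r(D + fH)

Adding gives H′ + D′ = r(H + D). Since f cancels, recovered radioactivity says nothing about conversion. Moreover, H′ = 0 fits either H = 0 or f = 1, whichever detector examines that extract. To distinguish them, we need a preparation that makes f small. The procedure follows from this.

1. Conversion cannot be undone, so reserve frozen aliquots before pooling.

2. Identify possible precursor and product pairs from in vitro, animal and earlier clinical findings. A glucuronide lacking its hydroxylated precursor suggests a candidate without establishing that H exceeds zero.

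3. Minimize f, which is the essential step. Give freshly thawed aliquots spanning 48 hours a single cold precipitation with no evaporation. Run them promptly by high-resolution LC-MS with the full extract. Seek every candidate, including parent +15.995 Da and −14.016 Da, confirming retention and fragmentation.

4. Normalize signals to parent to cancel differences in concentration. A ratio that vanishes on full processing indicates an artifact. Blank plasma spiked with standard or incubate, then prepared both ways, tests where the material goes.

5. Calculate Q = assay AUC / radioprofile AUC over 48 hours for each assayed compound. Ideally, Q(product)/Q(parent) = D/(D + fH), so a value well below one suggests inflation. A value near one also arises if fH is small or the assay causes the same conversion.

6. LC-MS response factors differ, so detection in fresh plasma alone means "circulating but unquantified," and the product peak may represent up to D + H. Measuring H requires calibration and stability control. Before step 3, only "not detected in processed extracts" is justified.

The algebra is general, but experimental support comes from one drug and supplies no typical f.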